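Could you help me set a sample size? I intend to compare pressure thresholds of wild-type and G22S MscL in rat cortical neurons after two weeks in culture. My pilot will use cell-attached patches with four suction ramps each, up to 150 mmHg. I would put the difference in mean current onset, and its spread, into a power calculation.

Sort the pilot sweeps by shape first, blind to variant. Small, bursting partial responses have almost equal thresholds in these variants, so including them can shrink your effect size. Large, smoother full responses that shut abruptly on release need around 50 mmHg less suction in G22S.

Extend the pilot to about ten identical ramps, since full responses often seem to emerge late, though that is only anecdote. A firing study would need partial responses and spikes instead. For yours, calculate power from per-cell full thresholds, then divide the required cell count by the fraction giving full responses.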